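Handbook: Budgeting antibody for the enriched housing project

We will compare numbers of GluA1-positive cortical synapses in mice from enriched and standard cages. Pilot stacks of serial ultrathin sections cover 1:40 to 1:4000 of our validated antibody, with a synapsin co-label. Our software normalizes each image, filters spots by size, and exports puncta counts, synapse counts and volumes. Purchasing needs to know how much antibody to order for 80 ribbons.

1. Plot detected synapses divided by volume against dilution, because the housing comparison depends on finding those synapses.
2. Take the greatest dilution that preserves this density. Do not economize because the share of puncta at synapses holds steady. That share is useful for ranking antibodies, but it can survive hundredfold dilution while detections drop two- to eightfold.
3. Confirm the choice on another ribbon, since evidence for this pattern is thin.
4. Order 80 × staining volume per ribbon ÷ dilution factor, plus a reserve, so both groups receive identical staining.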